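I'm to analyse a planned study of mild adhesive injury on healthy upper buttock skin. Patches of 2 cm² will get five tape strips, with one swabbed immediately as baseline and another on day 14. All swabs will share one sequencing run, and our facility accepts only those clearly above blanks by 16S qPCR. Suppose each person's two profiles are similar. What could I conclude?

Run-to-run variation would be the obvious worry, but there is only one run. I do notice that the reference comes straight after a removal step. That misleads when removal is so complete that only background is left to measure. Here it would mean stripping past the bacteria, as can happen by about 15 strips, leaving a contaminant profile that makes recovery look poor. Such wounds need a separate baseline at about 10 strips on the opposite buttock.

Five strips, however, stay within the populated layers. Labs disagree about the exact limit, so it needs checking locally, and the facility's qPCR already does that.

I could conclude that the day 14 community resembles the one exposed by shallow stripping. I'll use the freshly stripped patch as baseline, as planned.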